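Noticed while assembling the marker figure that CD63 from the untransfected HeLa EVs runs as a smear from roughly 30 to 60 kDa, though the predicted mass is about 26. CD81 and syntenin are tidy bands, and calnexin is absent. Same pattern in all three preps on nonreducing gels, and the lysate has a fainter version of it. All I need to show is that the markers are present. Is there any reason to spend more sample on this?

No, that is how CD63 normally looks. The predicted 26 kDa covers only the polypeptide, and variable glycosylation at its three N-linked sites spreads it across roughly 30 to 60 kDa. CD81 and syntenin aren't glycosylated, so they run as tidy bands. With three consistent preps, the same pattern in lysate and no calnexin in the EVs, you have what you need, and a PNGase F digest would add nothing to that claim.

Use the blot you have, showing the whole smear with a bracket and molecular weight markers, and keep the lysate lane beside it. In the legend, give the antibody clone and the amount loaded, state that the gels were nonreducing, and note that CD63 migrates broadly because of glycosylation.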